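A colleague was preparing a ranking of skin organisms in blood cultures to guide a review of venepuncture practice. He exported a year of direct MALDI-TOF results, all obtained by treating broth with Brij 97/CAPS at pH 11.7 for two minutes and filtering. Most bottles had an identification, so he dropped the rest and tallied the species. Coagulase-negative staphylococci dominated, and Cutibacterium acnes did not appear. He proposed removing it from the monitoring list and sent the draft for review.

This ranking could declare C. acnes absent when the preparation simply cannot detect it. The buffer reportedly lyses the organism, thick wall notwithstanding, and the material is lost at filtration. Neisseria meningitidis often suffers likewise. Dropping unidentified bottles may therefore remove a whole species. The mechanism is poorly documented and other laboratories report mixed results, so establish what happens here.

1. Most importantly, restore the dropped bottles and rebuild the ranking from subculture results. These also capture mixed bottles, which usually give only one direct identification. For each species, divide correct direct identifications by bottles that grew it.

2. Seed bottles containing blood with each monitored species, using E. coli as a positive control. Verify that colonies identify, so that a library gap is excluded.

3. Combine 1 mL of positive broth with 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7. Pipette twenty times and stand for two minutes at room temperature. Filter, wash three times and spot in duplicate. Apply 0.5 µL of formic acid, dry, and add 1 µL of matrix.

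4. Where failures are occasional, look for poor transfer to the spot. Haemoglobin peaks near 15, 7.5 and 3.7 kDa point to inadequate washing.

5. Where a species fails repeatedly, expose equal portions of a blood-free suspension to buffer or saline, filter, and compare spectra. Divide cells retained after buffer by cells retained after saline. Use microscopic counts, because plating misses dead but intact cells that remain identifiable.

6. If only the buffer portion fails, validate gentler lysis or detergent-free differential centrifugation. Neither longer exposure nor stronger extraction will restore lost cells.

Keep C. acnes on the list, and monitor it through anaerobic subculture of untreated broth.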